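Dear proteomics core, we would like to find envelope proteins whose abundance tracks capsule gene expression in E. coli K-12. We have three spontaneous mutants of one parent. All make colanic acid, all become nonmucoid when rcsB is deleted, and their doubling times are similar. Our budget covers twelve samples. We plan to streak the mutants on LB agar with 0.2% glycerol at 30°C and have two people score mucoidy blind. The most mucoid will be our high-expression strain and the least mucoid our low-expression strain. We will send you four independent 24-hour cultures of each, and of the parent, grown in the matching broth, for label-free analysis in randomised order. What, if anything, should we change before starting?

Your comparison depends on the labels high and low being true of the cells that reach us, so let's follow how those labels are assigned.

Mucoidy shows how much wet polysaccharide has accumulated around a colony. It depends on capsule gene expression, but also on sugar precursor supply, export, chain length and water retention. Losing it with rcsB deletion shows that all three mutants need the Rcs regulator, but does not rank their transcription. Blind scoring makes the judgement fair without changing what is being judged.

Then the cells change surroundings. You score colonies on agar but send us broth cultures. The Rcs system senses the state of the envelope, which differs between a crowded surface and shaken liquid. Spontaneous mutants may activate it by different routes, so one could be strongly induced only on agar while another stays on everywhere. Matching the ingredients does not prevent that. Your high and low strains could be equal or even reversed in broth, and we would still return convincing protein differences.

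Other worries seem smaller. Similar doubling times make growth rate an unlikely explanation, four independent cultures per strain are reasonable for large changes, and randomisation protects against instrument drift. Capsule can make pellets loose, but that is manageable during preparation. With only three genotypes, some differences will belong to the particular mutation, so your hits will be candidates, which is acceptable for a screen.

I would therefore change how you choose the strains. Grow all three mutants and the parent in the intended broth at 30°C, measure a capsule transcript such as wza by RT-qPCR, and pick high and low from that, keeping the twelve-sample design. As one precaution, sample during late growth as well as at 24 hours, since proteins outlast their messages, and proceed only with a consistently separated pair. I cannot say the plate ranking is wrong, but I am confident it is too indirect to carry your budget.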